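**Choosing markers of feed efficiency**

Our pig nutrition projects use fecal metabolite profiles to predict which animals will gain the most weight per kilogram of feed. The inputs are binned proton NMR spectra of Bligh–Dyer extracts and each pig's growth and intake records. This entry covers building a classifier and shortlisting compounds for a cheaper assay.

1. Inspect superimposed baselines at 1–5 ppm before modeling. Variable background inflates bins despite sharp lines, and a classifier can learn it even after normalization.
2. Where baselines differ, remove the background by 3 kDa ultrafiltration, or subtract a moving minimum and reset the empty region to zero.
3. For subtraction, start at ±175 Hz and choose one width matching ultrafiltered aliquots from efficient and inefficient pigs, because the best width depends on the material.
4. Rebin without water, then train. Shortlist only markers that also differ in filtrates, since others may reflect background.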